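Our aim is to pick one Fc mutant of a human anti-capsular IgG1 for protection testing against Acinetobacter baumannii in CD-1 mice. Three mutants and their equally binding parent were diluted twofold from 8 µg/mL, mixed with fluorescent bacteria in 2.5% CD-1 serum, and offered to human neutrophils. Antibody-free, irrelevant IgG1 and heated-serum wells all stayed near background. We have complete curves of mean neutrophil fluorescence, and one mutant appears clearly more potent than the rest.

The natural first move is to advance the mutant that matches the parent's uptake at the lowest concentration, and we will do so. That reading becomes unsafe when a mouse study is planned from human serum alone, which can underrate the parent and inflate the mutant's lead. These curves were obtained in serum from the recipient strain, with its own heated control, so they already reflect how the parent works with that complement. We will calculate the parent-to-mutant concentration ratio at equal uptake and carry the leader and parent into mice without rescreening.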